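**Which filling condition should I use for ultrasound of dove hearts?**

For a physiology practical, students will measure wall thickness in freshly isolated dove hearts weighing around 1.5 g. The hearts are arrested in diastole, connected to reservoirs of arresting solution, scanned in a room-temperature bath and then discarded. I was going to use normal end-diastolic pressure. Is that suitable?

**Top answer**

Set each ventricle to its normal end-diastolic pressure and hold it steady while scanning, just as you planned. Deliberately small fills are needed when hearts are frozen with embedding medium inside, because the right wall can rupture, probably from the medium expanding. Your hearts stay unfrozen throughout measurement, so underfilling would only make their walls look thicker.

Measure reservoir height from the bath surface, clear bubbles and check for leaks. Once chamber size settles, have everyone measure at the same anatomical level, perpendicular to the long axis.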